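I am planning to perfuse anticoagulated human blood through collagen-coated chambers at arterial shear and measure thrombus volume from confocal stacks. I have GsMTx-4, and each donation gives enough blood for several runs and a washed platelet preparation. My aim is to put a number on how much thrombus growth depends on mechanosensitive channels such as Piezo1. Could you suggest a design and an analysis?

The usual design compares GsMTx-4 with vehicle, but that can overstate the mechanosensitive contribution. At 2.5 µM, the peptide also cuts calcium responses through the ATP-gated channel P2X1 by about 40%. Ectonucleotidases keep P2X1 functional in whole blood, where it supports roughly a third of thrombus volume. The essential change is to block P2X1 on both sides of your comparison.

1. Verify the block. Load washed platelets with Fura-2, and include external calcium and 0.32 U/mL apyrase, which prevents P2X1 desensitisation. Confirm that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP. Test your GsMTx-4 dose here too, since the effect sizes above rest on limited evidence.

2. Divide each donation into four solvent-matched arms: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both drugs (NG). Thirty seconds of GsMTx-4 pretreatment is enough. Perfuse and measure the volumes.

3. For each donor, calculate 100 × (1 − NG/N). This is your main result, the percentage sensitive to GsMTx-4 with P2X1 blocked. Also give 100 × (N − NG)/C, the same loss relative to untreated volume, and state each denominator. Neither differs from the simple comparison purely through off-target action, because the pathways can overlap and NF449 leaves less thrombus to inhibit.

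4. Inspect the pattern. NG below N means that GsMTx-4 acts beyond P2X1. If N matches C, check for desensitised receptors or a failed antagonist. Take particular care with recalcified citrated blood, since these expectations apply to PPACK anticoagulation.

5. Check shear dependence using collagen-induced aggregation in stirred suspensions, which GsMTx-4 should spare.

Describe your result as the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the leading candidate, but you would need genetic evidence to assign the effect to it.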